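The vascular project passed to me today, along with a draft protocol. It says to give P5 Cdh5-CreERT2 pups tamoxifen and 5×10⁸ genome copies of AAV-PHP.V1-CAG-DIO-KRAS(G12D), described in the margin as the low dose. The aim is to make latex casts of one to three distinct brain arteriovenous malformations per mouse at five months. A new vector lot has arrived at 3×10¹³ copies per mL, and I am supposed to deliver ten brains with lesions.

Low compared with what? It is low for transducing a vascular bed, but each of these lesions needs only a rare starting event. Dividing 5×10⁸ by the approximate 1.6×10⁷ copies per lesion predicts about thirty per brain. I could not count on distinct casts, or on mice living five months.

Running the sum backwards for two lesions gives around 3×10⁷ copies, so that goes into the protocol. Two successive 1:100 dilutions in PBS with 0.001% Pluronic F-68 put that amount in 10 µL. I will keep the retro-orbital injection under anaesthesia at P5, paired with 100 µg subcutaneous tamoxifen in corn oil, because the estimate assumes that timing.

Neither the proportionality nor survival this late is well established. This lot therefore gets a trial at 1×10⁷, 3×10⁷ and 1×10⁸ copies first, with whole-brain counts at five months.

About one brain in seven should be empty by chance, which is no reason to raise the dose. Provisionally allowing 80% survival, I need 10/(0.85 × 0.80), or 15 Cre-positive pups, with some in reserve.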